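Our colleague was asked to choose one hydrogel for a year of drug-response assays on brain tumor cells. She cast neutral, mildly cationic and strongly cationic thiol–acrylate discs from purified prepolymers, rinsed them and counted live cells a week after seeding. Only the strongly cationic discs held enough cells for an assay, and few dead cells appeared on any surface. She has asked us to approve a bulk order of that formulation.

The order should wait, because this ranking may reflect how the discs were cleaned. Finished gels can hinder colonization despite purified starting materials, probably by releasing unbound polymer or solvent. High charge can mask the problem, making a usable neutral gel look about ten times worse. The scarcity of dead cells offers no reassurance, since unattached cells wash away.

She should dialyze cured discs of all three candidates for several days in plenty of water, replaced daily, and disinfect them for an hour in 70% ethanol. Rinse-only and ethanol-only discs belong in the same run. After three sterile PBS washes and an hour in medium at 37°C, all should be seeded together and counted on days 3 and 7.

If the cationic-to-neutral ratio drops toward one because the neutral discs recover, charge is no longer a reason to exclude them. She should then choose using cell spreading, stiffness and swelling after dialysis. Recovery has not been established across cell lines, but checking takes weeks and the purchase commits a year.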